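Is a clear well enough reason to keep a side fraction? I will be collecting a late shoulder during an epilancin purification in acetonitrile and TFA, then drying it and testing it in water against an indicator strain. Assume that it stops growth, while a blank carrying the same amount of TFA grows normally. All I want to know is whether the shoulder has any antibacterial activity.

Keep the fraction and call it active. Epilancins dried straight from TFA-containing solvent do look weaker than they should, which is why you would lyophilize one from 2 mM HCl at least three times, then redissolve and quantify it, before measuring an MIC. However, underestimating potency cannot overturn a positive answer to your question. The shoulder inhibits growth as it is, and normal growth in your matched blank rules out the TFA as the inhibitor. Go ahead with the simple test you describe.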